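When can you trust a number that worked on something else? Microscopists enlarge cells in a gel and multiply native distances by its swelling factor. Yet the microtubules under a trypanosome's surface turn out farther apart than predicted, probably because composition affects expansion, although the reference measurement may also be off.

Physiologists warm mice to mimic fever. The chamber setting that suits C57BL/6J mice drives C58/J mice too hot. Their restlessness may contribute, but that is untested. These cases share a mistake in reasoning: each treats one subject's response as universal.

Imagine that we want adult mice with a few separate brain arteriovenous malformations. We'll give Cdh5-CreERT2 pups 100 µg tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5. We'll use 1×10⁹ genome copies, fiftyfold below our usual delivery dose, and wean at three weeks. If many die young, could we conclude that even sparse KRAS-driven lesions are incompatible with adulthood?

Ask where our idea of a small dose came from. Like the swelling factor and the chamber setting, it was established elsewhere, in experiments meant to reach as many cells as possible. Starting a few lesions probably takes only rare events, and newborn endothelium may be especially susceptible. So we overshoot, as with the overheated mice. These pups would carry nearly 60 lesions each, and we would be blaming sparse disease without ever having produced it.

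You need about thirty times less. Around 3×10⁷ copies gives roughly two lesions per brain, and the mice reach adulthood. Those counts come from few animals, so try your own lot at 1×10⁷, 3×10⁷ and 1×10⁸ copies. Survey whole brains, record survival, and keep the dose that delivers the count you want.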